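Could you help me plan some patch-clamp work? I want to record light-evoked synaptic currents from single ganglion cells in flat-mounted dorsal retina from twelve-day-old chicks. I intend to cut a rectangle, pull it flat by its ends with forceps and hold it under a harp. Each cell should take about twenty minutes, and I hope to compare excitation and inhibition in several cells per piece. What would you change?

I would change the outline and the handling. Bench experience from array recordings of chick retina is that corners tend to start spreading depression, and minor injury triggers it too. A wave travels a few millimetres per minute, so trouble at a distant edge can soon suppress the light responses of your patched cell.

1. Work under infrared light in oxygenated Ringer, adding 0.4 mM MgSO4 to a base of 2 mM. Open and halve the eye, and remove the vitreous.
2. Take a central dorsal slab of roughly 4 × 4 mm, avoiding the pecten, optic disc and area centralis. It can be square for now.
3. Flatten it ganglion-cell-side down on filter paper and blot briefly from below. Peel off the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
4. Cut a piece 2–3 mm across and round every corner. As precautions, cut out folds and sketch the orientation instead of making a notch.
5. Move it on a spoon, guiding it gently without pulling. Trim off any forceps damage in the chamber. Give this step and the previous one the most care.
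6. Mount it ganglion-cell-side up for pipette access, lower the harp gently, and perfuse with normal Ringer at 37 °C.
7. Look for an advancing milky front, especially after placing the harp and clearing a path to a cell. Repeat a standard flash before and after each protocol.

This preparation is workable on arrays, although rounding on its own is not an established improvement. Your harp and pipette add mechanical contact, so check on the first pieces that responses stay stable on your rig. If waves recur, note whether they begin where a tool touched, and ease that contact.

Go ahead with rounded pieces, and compare excitation with inhibition only in recordings where the standard flash response holds.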